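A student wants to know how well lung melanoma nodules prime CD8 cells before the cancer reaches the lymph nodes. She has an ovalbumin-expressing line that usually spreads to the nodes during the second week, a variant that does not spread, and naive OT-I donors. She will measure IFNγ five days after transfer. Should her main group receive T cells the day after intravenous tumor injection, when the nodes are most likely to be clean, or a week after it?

The day after injection, these mice have freshly lodged cells but no established nodules, which are the subject of her question.

Consider what determines the readout. A transfer on day t samples the node from t to t + 5. Its outcome may depend both on tumor age and on invasion during that window.

With t = 1, the tumor is new and the node clean, and IFNγ production can be good. With t = 14, both conditions have changed, so their effects cannot be separated. Isolating age requires an older tumor with a clean node, which gives t = 7. That window extends to day 12, when her line may have spread, so she also needs the nonspreading variant and nodal Trp2 PCR at harvest.

Such nodules can trigger division while yielding few IFNγ producers. Since findings vary among laboratories, she should check by measuring dye dilution and IFNγ separately. Division with little IFNγ in clean nodes would establish the defect in her model. She should choose day 7 and retain day 1 as the positive control.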